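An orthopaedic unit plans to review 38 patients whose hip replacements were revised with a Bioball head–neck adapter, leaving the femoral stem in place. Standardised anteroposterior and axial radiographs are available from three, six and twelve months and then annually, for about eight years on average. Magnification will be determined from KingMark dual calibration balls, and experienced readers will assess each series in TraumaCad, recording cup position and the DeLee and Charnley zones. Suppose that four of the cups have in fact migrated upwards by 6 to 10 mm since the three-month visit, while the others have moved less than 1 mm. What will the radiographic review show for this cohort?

Let's put the signal next to the noise. We have four cups moving 6 to 10 mm and 34 moving less than 1 mm. Could the answer depend on who reads the films? Readers do place landmarks differently, but calibrated cup height, measured from the inter-teardrop line, should vary by roughly 1 to 2 mm. We would need errors around 3 mm or more to start confusing the groups, and repeated films would expose a stray reading. Judgement matters more for faint lucent lines in the DeLee and Charnley zones.

Could projection fool us? Pelvic tilt and magnification alter apparent position, but positioning is standardised and KingMark supplies the scale. Even a 3% scaling error on a 30 mm distance is only about 1 mm. The adapter changes neck length and offset, but we are measuring the cup against the pelvis, so that doesn't interfere.

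We should therefore see clear upward migration in four of the 38 patients, about 11%, close to the true 6 to 10 mm and enough to classify those cups as radiographically loose, with or without lucent lines. The other 34 will show no measurable migration, since their submillimetre movement is below what these measurements resolve.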